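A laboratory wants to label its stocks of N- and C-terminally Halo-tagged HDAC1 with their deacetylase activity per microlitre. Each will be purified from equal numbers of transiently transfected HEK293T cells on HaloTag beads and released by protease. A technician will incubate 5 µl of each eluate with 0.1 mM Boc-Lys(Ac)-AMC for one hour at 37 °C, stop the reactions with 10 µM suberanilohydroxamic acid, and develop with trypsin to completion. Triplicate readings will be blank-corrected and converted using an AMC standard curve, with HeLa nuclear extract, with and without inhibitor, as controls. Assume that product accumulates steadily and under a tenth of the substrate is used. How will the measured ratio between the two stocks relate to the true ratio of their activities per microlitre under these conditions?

The enzyme passes through expression, bead capture and protease release before reaching the stock tube. The two constructs could differ severalfold in expression or recovery, and could carry different amounts of partner proteins or endogenous HDAC2. Those differences would confound a comparison of activity per HDAC1 molecule. Here, however, the quantity wanted is activity per microlitre, and anything that changes the amount of active enzyme in the eluate changes the true and measured values together. Material left on the beads is part of neither stock.

In the assay, each 5 µl sample converts substrate to Boc-Lys-AMC. Steady accumulation with less than a tenth consumed means that the one-hour yield represents the rate, without appreciable distortion from depletion or enzyme decay. The substrate need not be saturating, since the activity is defined at 0.1 mM. Deacetylation could in principle continue during development, but 10 µM suberanilohydroxamic acid is roughly a hundred times or more the concentration needed to halve HDAC1 activity. Any residual turnover should be around a percent or less of the original rate and similar in proportion for both stocks.

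Trypsin then releases AMC from the deacetylated product while leaving acetylated substrate essentially intact, and it is not inhibited by the stop reagent. Complete development leaves no meaningful product uncounted. Blank correction removes background fluorescence, and any quenching by the shared buffer would scale both readings equally and cancel in the ratio, with readings kept within the standard curve.

The measured ratio should therefore equal the true ratio of activities per microlitre, within ordinary assay error. Each stock can be labelled in pmol AMC per minute per µl by dividing the pmol formed by 60 minutes and 5 µl, with the assay conditions stated. No normalization to HDAC1 amount is needed for that purpose.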